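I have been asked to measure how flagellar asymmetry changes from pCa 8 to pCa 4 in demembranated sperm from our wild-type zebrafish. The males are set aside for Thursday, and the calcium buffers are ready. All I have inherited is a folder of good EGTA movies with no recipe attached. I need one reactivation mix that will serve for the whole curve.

I should choose ATP at the pCa 4 end. Raising it quickens beating but reactivates fewer sperm, particularly in calcium, where 150–200 µM may stop everything. Tuning in EGTA could cost me the top of my curve.

That limit is not well established across buffers, so I will try 50, 100, 150 and 200 µM at pCa 4 and in EGTA, always with 50 µM ADP to narrow the frequency spread. Whichever gives the largest steadily beating fraction in calcium goes into every tube, even if the beat is slow.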